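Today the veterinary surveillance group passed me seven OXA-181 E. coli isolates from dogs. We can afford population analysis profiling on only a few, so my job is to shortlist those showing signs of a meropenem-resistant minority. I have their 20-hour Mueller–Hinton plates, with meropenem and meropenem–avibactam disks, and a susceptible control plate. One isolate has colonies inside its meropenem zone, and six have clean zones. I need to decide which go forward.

A shortlist drawn up now could drop isolates whose survivors are merely slow to show. Those six are undetermined until they have had 40 hours.

I will record diameters and counts today, photograph each plate, and give the whole set 20 more hours at 37 °C. Tomorrow's diameters will play no part in susceptibility categories.

Could the extra time just exhaust the meropenem? That is why the control stays with them. A clean control zone tomorrow makes decay alone a poor explanation, while colonies there mean I redo the batch. I will also see whether avibactam keeps its zone free of colonies where meropenem alone does not, which would implicate an enzyme it inhibits.

Using the photographs to spot newcomers, I will shortlist every isolate with discrete, verified E. coli colonies in the meropenem zone on either day, noting the hour. The others become "screen-negative at 40 hours", which still allows for very rare resistant cells.

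This timing has little validation, so the profiling must settle it. I will arrange that quickly, since resistance may fade without the drug.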